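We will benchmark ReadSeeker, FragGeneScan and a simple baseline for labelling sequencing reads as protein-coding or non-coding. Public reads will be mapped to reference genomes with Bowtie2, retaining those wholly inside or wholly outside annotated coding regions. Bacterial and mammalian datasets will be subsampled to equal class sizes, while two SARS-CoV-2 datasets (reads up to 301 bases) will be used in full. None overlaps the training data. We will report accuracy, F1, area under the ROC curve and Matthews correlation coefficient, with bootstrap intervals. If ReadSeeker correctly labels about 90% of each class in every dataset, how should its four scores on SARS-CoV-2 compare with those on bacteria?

On SARS-CoV-2, accuracy should match the bacterial value and ROC area should be broadly similar, but F1 will be higher and the Matthews coefficient much lower, even though ReadSeeker performs equally well on each class.

The cause is class balance. About 98% of the viral genome is coding, and its longest non-coding stretches, at the two ends, are only roughly 230–265 bases. Few long reads can fit wholly inside them, so non-coding reads may make up roughly 1% or less of the retained data.

With balanced bacterial classes, 90% correct in each gives accuracy 0.90, F1 0.90 and a Matthews coefficient of 0.80. In an illustrative viral set of 9,900 coding and 100 non-coding reads, accuracy remains 0.90. With coding as the positive class, there are only 10 false positives, so F1 rises to about 0.95. However, 990 miscalled coding reads swamp the 90 correct non-coding calls, and the Matthews coefficient falls to about 0.26. ROC area does not depend on class proportions, so it will match if the score distributions do, although with a wider interval.

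We will therefore report class counts, sensitivity and specificity, and compare F1 and Matthews coefficients across organisms only after balancing or reweighting the viral classes. Their unadjusted shifts will not be read as better or worse generalisation to viruses.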